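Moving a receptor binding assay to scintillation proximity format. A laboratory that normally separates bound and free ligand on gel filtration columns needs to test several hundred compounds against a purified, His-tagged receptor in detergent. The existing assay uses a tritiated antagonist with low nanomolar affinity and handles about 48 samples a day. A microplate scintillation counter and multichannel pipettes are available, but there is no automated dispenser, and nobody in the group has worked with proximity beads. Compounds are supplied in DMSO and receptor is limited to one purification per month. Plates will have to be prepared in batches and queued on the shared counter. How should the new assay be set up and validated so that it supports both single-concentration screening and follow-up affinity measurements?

I would capture the receptor on copper His-tag PVT beads in white 96-well plates, keeping the column assay as the reference.

- Start with 100 µL wells, tracer near Kd and your usual detergent. Titrate receptor against 0.1 to 0.5 mg beads per well, choosing the least receptor that gives a good window with under 10% tracer depletion. Avoid EDTA and minimize imidazole and reducing agents.

- Measure background with excess unlabeled antagonist and without receptor. If tracer sticks to the beads, try 0.1% BSA or yttrium silicate beads, which settle faster.

- Test DMSO tolerance, then match it throughout, typically at 1%. Keep beads suspended while pipetting.

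- Reread a sealed plate over 24 hours to establish when settling and binding are complete and how long plates can queue.

- Confirm that Kd and several reference Ki values agree with the columns within two- to threefold. Aim for Z′ above 0.5 on three days.

Screen at 10 µM with eight total and eight nonspecific wells per plate. Retest hits, apply color quench correction, and check the best on columns, since chelators can strip receptor from beads. Then obtain Ki from ten-point duplicate curves using the Kd measured on beads.

Budget receptor for roughly 2,000 wells and, if activity survives thawing, freeze one purification in single-use aliquots.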